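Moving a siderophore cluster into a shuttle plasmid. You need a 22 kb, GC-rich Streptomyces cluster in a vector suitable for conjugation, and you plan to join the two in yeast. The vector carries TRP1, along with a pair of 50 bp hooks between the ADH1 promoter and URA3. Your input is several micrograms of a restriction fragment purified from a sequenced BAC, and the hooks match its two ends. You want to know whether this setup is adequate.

The standard approach uses short hooks with selection on 5-fluoroorotic acid (5-FOA), and its weakness is that so little homology sometimes gives no clones. That is a concern when the vector must find a rare target in a whole genomic digest. The hooks cannot simply be extended, because only about 130 bp fits between the promoter and URA3, so such captures benefit from 1 kb arms placed outside the cassette.

Here the input is a purified BAC fragment. Nearly every insert molecule is the right one, and its matching sequences lie at free ends. Yeast routinely joins such DNA through 50 bp overlaps, so proceed with the vector you have.

1. Check against the BAC sequence that each hook matches only its intended end and is oriented to close a circle with the insert.
2. Run a little of the fragment on a gel to make sure it survived purification. Handle the rest with wide-bore tips.
3. Cut the vector to completion at the unique site between the hooks, and clean it up.
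4. Transform yeast spheroplasts with 0.1–0.2 µg of vector and at least an equimolar amount of fragment. Include a sample without fragment to reveal the background.
5. Plate on sorbitol medium lacking tryptophan and containing uracil and 1 mg/ml 5-FOA. Vector that recloses by end joining expresses URA3 and kills its host.
6. Screen colonies by PCR for the left end, center and right end of the cluster.
7. Recover positive plasmids in E. coli and compare their restriction patterns with the predicted map, since repeats within a cluster can recombine in yeast.

Should nothing grow, test the spheroplasts with a circular TRP1 plasmid on plates without 5-FOA before altering the design.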